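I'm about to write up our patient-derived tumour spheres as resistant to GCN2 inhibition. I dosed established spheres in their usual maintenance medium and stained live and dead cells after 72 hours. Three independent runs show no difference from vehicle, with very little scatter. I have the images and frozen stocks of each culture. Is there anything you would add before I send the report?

Look up whether your maintenance recipe includes the ROCK inhibitor Y-27632. This common survival supplement can all but eliminate the core death caused by GCN2 inhibition, and replicates sharing that medium would all miss it together. If it was present, write "no killing detected in the presence of Y-27632; sensitivity undetermined" and do the following.

1. Grow compact spheres for about three days, using Y-27632 after dissociation if necessary, and wash it out before dosing. Keep the medium rich, because the spheres generate their own nutrient gradients.
2. Divide each patient's spheres among vehicle, drug, vehicle plus Y-27632, and drug plus Y-27632. This is the essential comparison. Check that withdrawal is tolerated and that size and compaction match.
3. Stain at 72 hours and outline cores and rims separately. Corrected dead-cell fluorescence is integrated density − (object area × mean background). If drug exceeds its matching vehicle only without the supplement, the response was masked.
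4. Determine TP53 status and run responsive, TP53 wild-type spheroids alongside. Killing seems to depend on functional p53, so mutant tumours may remain negative.
5. Verify apoptosis in the core with cleaved caspase-3 or cleaved PARP.
6. Where nothing dies, show that the drug prevents ATF4 induction by starvation. Glutamine restriction cannot decide resistance, because inhibition kills starved cells in some labs and protects them in others. If you explore it, include starved vehicle wells, watch for both outcomes and confirm any killing by knockdown.
7. Track growth as a separate endpoint. GCN2 can support proliferation in fed cells independently of ATF4, so absent ATF4 does not prove it is idle. Compounds differ here, so check with knockdown.

Support for masking is limited and findings across labs are mixed, so let your four arms show whether it applies. Neither its mechanism nor the washout time needed is established, so record your timing.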